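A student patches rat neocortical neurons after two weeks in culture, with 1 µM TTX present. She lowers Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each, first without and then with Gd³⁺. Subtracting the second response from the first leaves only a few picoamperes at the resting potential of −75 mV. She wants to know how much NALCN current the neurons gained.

1. How can such small responses arise? Low divalents can recruit both inward NALCN current and a voltage-dependent outward current. Gd³⁺ blocks both, so subtraction leaves their partly cancelled sum.

2. What should she do? She should repeat the subtraction from −100 to −50 mV, confirm that current divided by voltage plateaus near −100 mV, where contamination appears minimal, and multiply the −100 mV value by 75/100.

3. Is that a maximum? No, it assumes ohmic current reversing at 0 mV. Hyperpolarization can reduce NALCN conductance in cell lines, so the true gain could be larger.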